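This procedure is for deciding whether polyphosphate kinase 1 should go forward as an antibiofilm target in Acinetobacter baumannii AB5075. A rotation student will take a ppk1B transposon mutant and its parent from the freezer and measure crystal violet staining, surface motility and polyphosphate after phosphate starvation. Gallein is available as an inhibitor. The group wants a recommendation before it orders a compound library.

The usual approach is to knock out the main producer and drop the target if behavior is unchanged, but that leaves other copies untested. In passaged AB5075, disrupting ppk1B lowers starvation-induced polyphosphate while sparing biofilm and motility. A ppk1A mutant shows no clear polyphosphate drop, yet both behaviors decline. Results differ between labs, so check this in our stock.

1. Search the genome by protein similarity, and list other enzymes making polyphosphate, so that no copy is overlooked.
2. Obtain a mutant of every paralog, including ppk1A. This matters most. Keep mutants with normal polyphosphate, because they can still lose the behavior.
3. Match each mutant to its parent for phase variant, which affects both behaviors, and passage history, which affects biofilm. Use translucent cells in no-salt LB for biofilm and opaque cells on 0.3% agarose for motility, passaged at least 2–3 times. These conditions work but are not shown to be better than others.
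4. Assay fresh cultures too, measuring behavior and growth with a blank. If fresh and passaged results differ, limit conclusions to matching cultures.
5. Measure polyphosphate under the assay conditions and after phosphate starvation, since the main producer is identified only for the condition measured.
6. Treat the parent and each mutant with 100 micromolar gallein or DMSO. This dose lowers motility and polyphosphate without slowing growth. No added effect in the ppk1A mutant fits PPK1A control but does not prove it, as gallein also inhibits PPK2 and the assays may be at their floor.
7. Before naming a target, try complementation, or an independent in-frame deletion. PPK1A likely controls both behaviors, but the insertion could affect neighboring genes, or passage could select another change.
8. If every single mutant keeps its biofilm, test a combined mutant, since copies may cover for each other.

Keep the family if any mutant loses biofilm while growing normally. Reject it for biofilm only if biofilm survives losing every copy.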